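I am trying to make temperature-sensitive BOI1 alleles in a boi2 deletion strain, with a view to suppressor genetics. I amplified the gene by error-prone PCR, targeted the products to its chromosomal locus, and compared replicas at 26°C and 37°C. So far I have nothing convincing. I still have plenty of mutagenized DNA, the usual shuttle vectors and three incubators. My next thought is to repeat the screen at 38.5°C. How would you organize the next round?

Screen at 35°C, and move your library onto a centromeric plasmid. Full-length boi1 mutants can fail at 35°C while growing well at 37°C, so your comparison would call them normal, and 38.5°C cannot be counted on to reveal them. Greater heat may raise PI(4,5)P2 enough to support a faulty PH domain, although that mechanism is unproven. The plasmid matters because these alleles have come from shuffling and not from integration, possibly owing to slightly higher expression.

1. Build a strain with both BOI1 and BOI2 deleted, kept alive by wild-type BOI1 on a URA3 plasmid. Introduce the mutagenized full-length gene on a centromeric vector with another marker.
2. Remove the covering plasmid on 5-FOA at 26°C. Hits are rare, so plan on ten to twenty thousand colonies for a handful of alleles.
3. Set your incubators to 26°C, 35°C and 37°C, and check each with a thermometer on the shelf. Replica plate to all three, adding 33°C if you can borrow space.
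4. Score after two days. Pick everything that grows at 26°C and fails at a warmer temperature. A failure at 35°C counts however healthy the 37°C replica looks.
5. Run serial dilutions beside the parent across the full range, and choose each allele's restrictive temperature from the result. This also checks whether the recovery, known from one background, occurs in yours.
6. Confirm rescue by wild-type BOI1, sequence, and rebuild each mutation in the same vector. Changes may cluster at two aromatic PH residues, and randomizing those codons may add a few alleles.
7. Redo the profile whenever you change the construct. A substitution that permits growth at 37°C in the whole protein may not do so in the isolated domain.
8. Select suppressors at the verified temperature, with high-copy CDC42 or CDC24 as a candidate positive control. Always include empty vector, because upward drift can look like rescue.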